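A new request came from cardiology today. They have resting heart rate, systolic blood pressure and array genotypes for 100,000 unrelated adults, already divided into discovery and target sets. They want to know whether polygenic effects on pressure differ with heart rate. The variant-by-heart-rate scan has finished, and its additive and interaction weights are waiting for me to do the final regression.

My first instinct is to multiply the interaction score by recorded heart rate. But heart rate is heritable too, and pressure could plausibly alter how its variants act. Recorded rate would then hold a genes-times-pressure component, and my product would predict pressure partly because it contains pressure. Robust standard errors can't repair a biased slope.

I therefore need one more discovery scan, an additive one for heart rate, to build S_rate. After standardizing traits and scores and verifying that S_rate predicts rate in the target set, I'll test the product in:

Pressure ~ S_add + measured rate + S_int + S_int×S_rate + covariates.

S_add and S_int come from the weights I was given. Next I'll make pressure the exposure, rerun both scans and fit the mirror model, using 0.025 as each test's threshold.

The substitution costs power, and its backing is chiefly simulation, so I'll try null and one-way simulated traits on these genotypes first. If just one direction passes and both were reasonably powered, I'll tell cardiology that the data favour it, while making no causal claim.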